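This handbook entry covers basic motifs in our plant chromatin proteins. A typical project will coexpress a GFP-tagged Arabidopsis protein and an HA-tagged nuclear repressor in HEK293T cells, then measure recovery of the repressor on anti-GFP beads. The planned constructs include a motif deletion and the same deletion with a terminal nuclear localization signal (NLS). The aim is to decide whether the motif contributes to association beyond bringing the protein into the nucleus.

1. Do not assign an import-only role from the rescued deletion. For tagged VIN3 and VAL1 overexpressed in these cells, an NLS restores localization and co-IP even from a distant site. Nevertheless, altering one native motif residue can eliminate most or all co-IP while VIN3 remains nuclear. Other pairs must be checked individually.

2. Substitute alanine for the third residue of the four-residue classical NLS core. This is the key construct, because that position matters least to importin and gives the best chance of preserving import.

3. If a nuclear paralog associates poorly, make a second mutant with the third residue of its NLS. That residue is already compatible with import in a related protein.

4. Leave added NLSs off both mutants, and check the vector for one. An extra signal could conceal the defect you are looking for.

5. Image each mutant with a nuclear stain. Replace any cytoplasmic mutant with a different substitution, since mislocalization would confound its co-IP.

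6. Run the mutants together with wild type, the deletion, the rescued deletion and GFP alone. Match the inputs so that low expression is not mistaken for weak association. GFP alone reveals background recovery.

7. Record normal association as an unresolved binding role, because the basic residues could serve import and binding together. Loss of co-IP in a well-expressed nuclear mutant shows that being in the nucleus is insufficient.

8. Do not equate that loss with a broken contact. The added NLS might stand in for a native contact, or importins might bridge the proteins and hold the mutant too weakly for co-IP. Neither idea has been tested.

9. Follow a loss by assaying purified proteins with and without importins. A requirement for importins supports bridging, and no wild-type binding in either condition is uninformative. Propose a separate binding role when the co-IP pattern reappears without importins.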